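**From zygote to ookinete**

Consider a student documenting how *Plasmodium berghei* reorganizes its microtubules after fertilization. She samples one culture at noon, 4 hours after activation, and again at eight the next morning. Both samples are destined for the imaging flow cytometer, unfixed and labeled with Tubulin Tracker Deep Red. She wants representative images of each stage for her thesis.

The two samples require different preparation. Early zygotes stain directly, whereas intact day-old ookinetes remain nearly blank despite abundant microtubules, apparently because the probe cannot enter. The morning sample should therefore receive lysophosphatidylcholine at 250 µg/mL for 2 minutes and be washed before staining. This exposes the peripheral array in part of the population. That fraction should be reported, and unlabeled cells must not be assumed to lack microtubules. Because findings are limited and inconsistent across laboratories, confirm the effect by staining treated and untreated ookinetes in parallel.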